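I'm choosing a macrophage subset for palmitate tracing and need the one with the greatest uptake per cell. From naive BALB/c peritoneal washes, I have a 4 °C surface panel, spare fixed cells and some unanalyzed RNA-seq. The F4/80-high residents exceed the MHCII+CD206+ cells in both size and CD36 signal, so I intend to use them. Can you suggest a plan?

Provisionally choose the MHCII+CD206+ cells, which take up more labeled palmitate despite being smaller and dimmer. Your chilled panel misses the surface CD36 that MHCII-high macrophages gain within 20 minutes at 37 °C.

Look up Cd36 and Pparg in your sequencing, then permeabilize the spare cells and stain CPT1A. All three should favor that subset. Before tracing, confirm with fresh cells pulsed for 20 minutes at 37 °C with BSA-bound BODIPY C16 (5 µM) and TMRM (5 nM). Pair subsets by animal, expecting higher mitochondrial potential to accompany higher uptake.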